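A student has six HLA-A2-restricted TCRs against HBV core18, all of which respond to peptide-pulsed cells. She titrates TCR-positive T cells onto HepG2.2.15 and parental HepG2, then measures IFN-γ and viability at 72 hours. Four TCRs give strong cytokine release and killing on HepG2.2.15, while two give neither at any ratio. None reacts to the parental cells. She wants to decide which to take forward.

The decision follows from how a coculture signal arises.

1. A target must make the protein, process it and display the epitope on HLA. Call the amount displayed D. It depends on antigen expression, cell background and the particular epitope.
2. T cells carrying a given TCR respond when D exceeds their threshold, T. Peptide pulsing supplies the epitope from outside, so it says nothing about natural display.
3. Silence therefore means, roughly, that D < T. If every TCR against an epitope were silent, D might be too small even for useful receptors. Rejection would have to wait for targets with more antigen and a different background.
4. An antigen-specific response from any TCR against that same epitope shows that D is sufficient for recognition.

Here, four core18 TCRs respond to HepG2.2.15 and ignore its parent, which satisfies step 4. The other two have failed on a target that demonstrably presents their epitope, so the ordinary reading holds. She should drop those two, rank the four responders by function, and confirm her finalists on infected liver cells.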